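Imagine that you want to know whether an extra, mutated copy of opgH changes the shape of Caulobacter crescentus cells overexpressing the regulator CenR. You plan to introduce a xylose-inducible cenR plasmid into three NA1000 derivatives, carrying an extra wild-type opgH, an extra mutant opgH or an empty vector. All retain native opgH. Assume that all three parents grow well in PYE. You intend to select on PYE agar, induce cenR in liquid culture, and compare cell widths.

**1. Which step could undermine the comparison before any cell is measured?**

The selection on PYE could. Strains combining an extra opgH allele with inducible cenR overexpression can fail to be recovered in PYE yet be obtainable in M2G minimal medium. A missing strain might then be mistaken for a lethal genetic interaction. Good growth of the parents, or even of a finished strain, does not show that PYE permits construction. The observation is brief and unquantified, and its cause is unknown. Low osmolarity is only one possibility, so adding salt to PYE is not an established substitute.

**2. How should you make the strains?**

Build all three in M2G at 30°C. For about 500 mL of plates, autoclave 7.5 g agar in 465 mL water. After cooling, add 25 mL 20× M2 salts, 500 µL 500 mM MgSO4, 500 µL 10 mM FeSO4/10 mM EDTA, glucose to 0.3% and the selective antibiotics. These strains retain native opgH, so they need no inducer for complementation, and xylose can wait until the overexpression experiment. Allow extra time for colonies, restreak them, and verify both constructs. The finished strains can then be grown in liquid PYE, induced and imaged under matched conditions.

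**3. Suppose the mutant combination does not appear. What should you do before interpreting that?**

Repeat its transformation beside a neutral control, such as the plasmid without cenR. Split each between PYE and M2G with identical selection and inducer conditions, and genotype about 24 colonies per medium. If the control fails too, troubleshoot the transformation. If only the control appears, examine construct toxicity and confirm that the recipient still has a functional opgH copy. If M2G reproducibly improves recovery of the combination, conclude that the strain can be made, build the set in M2G, and proceed to the width measurements.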